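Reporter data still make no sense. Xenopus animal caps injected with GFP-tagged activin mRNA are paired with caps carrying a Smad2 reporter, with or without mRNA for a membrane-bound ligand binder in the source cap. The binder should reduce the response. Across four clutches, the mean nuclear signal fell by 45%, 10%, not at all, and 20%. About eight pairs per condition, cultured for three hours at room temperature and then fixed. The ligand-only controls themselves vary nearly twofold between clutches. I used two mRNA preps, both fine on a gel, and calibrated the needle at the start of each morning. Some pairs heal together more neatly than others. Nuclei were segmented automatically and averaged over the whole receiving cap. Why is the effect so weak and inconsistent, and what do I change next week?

My best bet is that you have too much activin for the binder, and that averaging the whole cap hides what effect there is. A binder should mainly shorten the signal's range, while cells at the junction may stay fully activated. In order of likelihood, I would address these:

1. The ligand dose saturates the binder or reporter. Run a threefold dilution series down from your current dose and choose one giving about half the maximal response. Then try binder mRNA at roughly 100, 300 and 1,000 pg, watching for toxicity. If your strongest controls showed the least inhibition, saturation is especially likely.

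2. The average mixes responding and distant cells. Reanalyse your existing images, plotting nuclear to cytoplasmic ratio against distance from the junction in bins of about 25 µm. Compare range and height, with each pair as one observation and clutch as a block.

3. Healing varies, changing both contact area and exposure time. Cut equal caps at the same stage, join their inner faces immediately, and hold them in agarose wells at a fixed temperature, such as 20 °C. Exclude poorly healed pairs blind, by a preset rule.

4. Delivery is uneven, so some cells make ligand without binder. Mix both mRNAs with a lineage tracer, inject both blastomeres at the two-cell stage, and balance total RNA with a control membrane protein. Recheck drop size with every loading, and use one aliquoted prep, since a gel says little about capping or translation.

Do the reanalysis first, then the titration next week. Include receivers paired with uninjected caps, subtract that baseline, and normalise within each clutch, since twofold differences between clutches are ordinary. Confirm the chosen dose on three clutches with 12 to 15 pairs per condition.

If inhibition stays weak at low ligand, check that the binder reaches the surface and retains GFP there, and blot for cleaved tag. Putting binder in the receiving cap provides another test of capture.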